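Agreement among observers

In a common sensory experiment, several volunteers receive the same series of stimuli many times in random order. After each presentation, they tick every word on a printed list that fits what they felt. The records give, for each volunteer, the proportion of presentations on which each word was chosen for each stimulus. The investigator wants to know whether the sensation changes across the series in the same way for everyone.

Compute distances between stimuli within each volunteer's responses, then correlate those distances between volunteers. For each pair of different stimuli, subtract the proportions word by word, square the differences, sum them and take the square root. Calculate Pearson's r between every two volunteers' distance lists, and average.

Correlating the proportions directly can badly understate agreement, because people mark the same change with different words. Subtracting each word's baseline leaves those changes in different columns. Distances ignore which column changed. Matching distances indicate a shared pattern of similarities, without proving identical sensations.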